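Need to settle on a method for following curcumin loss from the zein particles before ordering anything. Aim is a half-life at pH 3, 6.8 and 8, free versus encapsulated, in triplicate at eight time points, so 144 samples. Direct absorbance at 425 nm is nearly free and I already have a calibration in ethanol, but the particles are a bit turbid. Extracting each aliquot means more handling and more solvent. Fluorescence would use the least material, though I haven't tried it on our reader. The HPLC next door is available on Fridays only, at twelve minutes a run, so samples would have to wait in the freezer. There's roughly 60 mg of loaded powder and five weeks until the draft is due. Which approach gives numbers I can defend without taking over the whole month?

Use absorbance at 425 nm after diluting each aliquot into acidified ethanol. Zein and curcumin both dissolve in 80% ethanol, so one step clears the turbidity, while the acid halts alkaline degradation.

Mix 200 µL of sample with 800 µL of ethanol containing 1% acetic acid, spinning down any precipitated buffer salts. Redo your calibration in that mixture, blank with empty particles or plain zein, and check spike recovery. Starting at 10 µg/mL curcumin gives an absorbance around 0.3. Nine 3 mL particle incubations then need 27 mg of powder even at 1% loading.

Keep everything dark, use the same small percentage of ethanol in both arms, and mix before sampling, because precipitated free curcumin can masquerade as degradation. If it sticks to the walls, incubate separate aliquots and add the ethanol directly to each tube.

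Spend the first week on a pilot to set the timings, since free curcumin may fade within minutes at pH 8 and last days at pH 3. Where less than half disappears, report the half-life as a lower bound.

Use one Friday to check about twelve fresh samples by HPLC, including heavily degraded ones, where breakdown products could inflate absorbance. Running all 144 would take 29 hours. I'd skip fluorescence, as you have enough material without developing another assay.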